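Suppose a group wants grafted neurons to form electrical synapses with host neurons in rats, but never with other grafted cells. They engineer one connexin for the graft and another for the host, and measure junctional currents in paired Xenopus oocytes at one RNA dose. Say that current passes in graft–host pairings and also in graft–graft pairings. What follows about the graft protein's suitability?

Start from the signal. Junctional current is I = N × P × γ × V, where N counts docked channels, P is their open probability, γ is their unitary conductance and V is the voltage across the junction.

Current above background therefore shows that functional channels formed in that host at that dose. Rejecting the protein requires a further premise, that they also form in mammalian cells at the graft's expression level. Nothing in the equation supplies that premise, and it can fail: for reasons still unknown, a variant can self-couple in oocytes and show no detectable self-coupling in mammalian cells.

The missing quantity must therefore be measured. Test self-docking in HEK293FT cells through and above the intended expression, and confirm with paired recordings in Cx43/Cx45 double knockouts. Since failed trafficking also gives a negative, require membrane localization and working wild-type and partner controls. Since background exceeds zero, compare against negative controls.

If self-coupling remains at the expression the graft needs, redesign. If it stays at background, move to rats with self-pairing controls.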